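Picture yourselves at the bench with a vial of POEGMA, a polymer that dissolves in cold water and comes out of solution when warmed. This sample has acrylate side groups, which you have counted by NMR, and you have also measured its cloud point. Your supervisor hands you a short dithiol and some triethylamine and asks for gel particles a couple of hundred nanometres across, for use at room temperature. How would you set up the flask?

Let all three ingredients meet in tetrahydrofuran first, with thiols matching acrylates and just a catalytic amount of amine. Drip that fresh solution into three volumes of rapidly stirred pure water at 70 °C, vented in the hood, and give it two hours.

Why not simply warm everything in water? You can get equally small particles, yet they fall apart on cooling. We think precipitating the ingredients together traps the reagents beside the acrylates, though the evidence is thin. So chill your product and measure its scattering. A network swells, while a mere aggregate disappears.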